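Recover bacteria of the right genetic type from an inoculated mouse, and it seems that your strain has settled in. But routine typing of Staphylococcus aureus reads only seven genes, and purchased mice can already harbour a match. Even a failed inoculation can look successful.

Geneticists face something similar with Aldh1l1-CreERT2, a tool for deleting mouse genes in the brain cells called astrocytes. It also reaches Schwann cells in tongue nerves, whose contributions may be misattributed. Each identifier is shared more widely than its users assume.

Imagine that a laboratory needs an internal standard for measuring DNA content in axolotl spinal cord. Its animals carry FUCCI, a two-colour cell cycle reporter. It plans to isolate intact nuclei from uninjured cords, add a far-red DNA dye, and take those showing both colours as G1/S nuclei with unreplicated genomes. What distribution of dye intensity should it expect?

Membership of this standard depends on one test, so anything else that passes will lend the standard its own properties. The paired colours act like the seven genes, and nuclei preparing to divide are the unnoticed residents. Carrying twice the DNA, they would raise the average and make other nuclei seem deficient.

There may therefore be two peaks, one at double the other's intensity. Axolotl FUCCI can show both colours before replication, at G1/S, and after it, at G2/M through mitosis. Experience differs between laboratories, and the proportions here are uncertain, so check first.

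Give EdU, a tag incorporated into new DNA, for about twelve hours before collection, spanning the roughly nine hours between replication and completed division. In companion sections, mitoses should be tagged and nuclei with only the G1 colour untagged. Exclude tagged double-positives as G2/M, and calibrate on the untagged ones.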